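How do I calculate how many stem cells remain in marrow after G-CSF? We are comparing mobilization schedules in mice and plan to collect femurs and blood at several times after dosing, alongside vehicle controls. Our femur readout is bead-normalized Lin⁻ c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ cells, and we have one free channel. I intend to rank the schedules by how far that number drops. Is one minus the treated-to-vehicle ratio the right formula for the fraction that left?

That calculation would score cells that merely dimmed their CD201 as having left the bone. G-CSF lowers CD201 on HSCs, as LPS does within four hours. Your ratio is the real count ratio multiplied by the treated-to-vehicle ratio of CD201⁺ fractions. Should that fraction halve, you would claim 50% mobilization without any cell moving, and your ranking could simply reflect marker loss.

Give the free channel to Sca-1 and make CD201 a readout only. Start with a pilot across your harvest times. The limited evidence for a stable conventional gate concerns C57BL/6 mice four hours after 35 μg of intraperitoneal LPS, so you need to check it for G-CSF.

1. Stain a known share of each femur, add beads, and include a fluorescence-minus-one tube to set the CD201 cutoff.
2. Apply matching gates throughout, going from live single cells to Lin⁻, to c-Kit⁺ Sca-1⁺, to CD48⁻ CD150⁺. End the HSC definition there.
3. Compute each femur's total as (HSC events ÷ bead events) × beads added ÷ share stained.
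4. Within that total, tabulate CD201 intensity, the positive percentage, and the numbers of positive and negative cells. Keep the negatives, which can include multilineage stem cells.
5. Read these together. A swap from positive to negative with an unchanged sum suggests marker loss. G-CSF does mobilize HSCs, so the sum may really fall, and your blood samples can help show whether cells entered the circulation.
6. Compare Sca-1 and c-Kit distributions with vehicle at each time. Where they shift and the total changes, count with and without Sca-1, since progenitors acquiring it could inflate the total and hide departures.
7. Include a harvest 24 hours after the last dose to see whether CD201 rebounds.

If the gate holds up, rank schedules using the totals together with blood counts. These remain phenotypic measures, so transplant if you need to compare functional stem cell yields.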